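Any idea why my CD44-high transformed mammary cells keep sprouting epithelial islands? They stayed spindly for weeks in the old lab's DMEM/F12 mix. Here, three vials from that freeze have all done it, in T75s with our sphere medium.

My best bet is the sphere medium. Three vials behaving alike argues against a one-off bad thaw, and the medium is the obvious change. In suspension it enriches stem-like cells largely because the others die, but on adherent plastic it can let CD44-high cells produce epithelial CD44-low/CD24-high cells within two weeks. Get the old lab's exact recipe, use it for maintenance, and save sphere medium for assays in low-attachment plates. Failing that, DMEM/F12 (1:1) with 10% foetal calf serum, 10 ng/ml EGF, 10 µg/ml insulin and 0.5 µg/ml hydrocortisone can hold the spindly state for about a month. This varies between labs and lines, so check it as below.

The next possibility is that the freeze already contains some epithelial cells, which all three vials would share. That calls for a fresh sort of CD44-high/CD24-low cells. Handling can contribute too, since crowding can encourage islands and long trypsinisation carries over the more adherent epithelial cells. Split at 70 to 80% confluence and match the old lab's timing.

To tell these apart, divide one fresh vial between the two media at equal density on the same plastic. Photograph twice weekly, and stain for CD44, CD24 and EpCAM after recovery and weekly for three weeks. Islands only in sphere medium implicate the medium. A distinct EpCAM-high, CD24-high population at the start suggests carryover in the freeze, although a very rare one could escape detection. If both flasks develop islands, look at the stock, handling and any serum lot change, and check mycoplasma status and STR identity.

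You may be able to rescue your current flasks by differential trypsinisation. The spindly cells usually lift first, so watch them in 0.05% trypsin, collect what detaches in the first minute or two, and replate in the old medium. Changing medium alone may not clear established islands.

If they return even after sorting, ask for an earlier passage or isolate spindly clones. Avoid adding TGF-beta just to hold the morphology, because it changes the biology you're studying. Once you have a stable culture, bank plenty of vials.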